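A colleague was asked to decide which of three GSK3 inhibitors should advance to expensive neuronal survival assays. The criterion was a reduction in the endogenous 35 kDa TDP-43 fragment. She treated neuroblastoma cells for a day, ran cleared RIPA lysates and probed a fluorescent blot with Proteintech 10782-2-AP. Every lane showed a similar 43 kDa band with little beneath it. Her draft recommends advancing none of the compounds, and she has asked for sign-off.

The recommendation should wait until the lysates have been rerun with Abcam ab57105. Without a measurable fragment in vehicle lanes, no compound could have met the criterion. Her antibody was an understandable pick, given that its immunogen overlaps the fragment, but it can leave basal amounts undetected. Steady full-length bands offer no reassurance, since an inhibitor can more than halve the fragment without noticeably shifting them.

She should first put vehicle lysate against both antibodies, because support for the monoclonal is limited and findings vary between laboratories. The control band needs enough headroom above background to register such a loss.

For the repeat, she should incubate PVDF overnight at 4°C in a 1:1,000 dilution and switch to an anti-mouse secondary. Four to six biological replicates are a reasonable start. Each band needs an unsaturated, background-corrected reading, with no spillover from its neighbour.

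Compounds can then be ranked by vehicle-normalised fragment/loading control, provided fragment/full-length agrees, with full-length/loading control shown alongside. The shortlist should note that losing soluble fragment could also reflect aggregation.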